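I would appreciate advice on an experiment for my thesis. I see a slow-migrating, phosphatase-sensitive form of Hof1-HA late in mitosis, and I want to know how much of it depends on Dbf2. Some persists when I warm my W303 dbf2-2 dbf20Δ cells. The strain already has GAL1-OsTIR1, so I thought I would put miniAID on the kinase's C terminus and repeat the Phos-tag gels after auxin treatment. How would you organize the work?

The usual route is to transform the degron straight in and shorten it if nothing grows, but that assumes the uninduced tag is harmless. In dbf2-2 dbf20Δ cells, both one and three C-terminal miniAID repeats are lethal without auxin or galactose. A surviving colony may be mistargeted or carry a suppressor, making your Hof1 gels misleading. I would work in this order.

1. Introduce CDC14-TAB6-1 by crossing or integration, and sequence it. This is the decisive step. Dbf2 promotes release of Cdc14 from the nucleolus, and this dominant allele loosens the anchoring enough to keep the tagged strain growing.
2. Transform that strain with 3×miniAID-kanMX and select on YPD with G418 at 25°C. Confirm the junctions and check that recombination preserved the dbf2-2 mutations.
3. Spot clones beside their untagged parent at 30°C. Use YPD and 2% raffinose, 1% galactose medium with and without 0.1–0.25 mM indoleacetic acid. Tagged clones should fail only on galactose plus auxin.
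4. Freeze independent clones, recording their markers and whether wild-type CDC14 remains.
5. Follow Dbf2-2 by western blot at your working temperature and choose the harvest time from its disappearance. Failure to grow does not establish complete depletion. If you want heat as well as auxin, pilot that combination separately.
6. Collect synchronized tagged and untagged cultures, with and without auxin, all carrying the bypass and matched for sugar and temperature. Monitor budding, DNA content and lysis so that you compare equivalent stages. Depleted cells can still split their septin rings and rebud at 30°C.
7. Quantify shifted Hof1 as a fraction of total Hof1, looking for an auxin-dependent decrease specific to the tagged strain.

Before interpreting that decrease, make sure the untagged bypass parent still shows your slow band. Deregulated Cdc14 can itself alter phosphorylation, and if it erases the band, this strain cannot answer your question.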